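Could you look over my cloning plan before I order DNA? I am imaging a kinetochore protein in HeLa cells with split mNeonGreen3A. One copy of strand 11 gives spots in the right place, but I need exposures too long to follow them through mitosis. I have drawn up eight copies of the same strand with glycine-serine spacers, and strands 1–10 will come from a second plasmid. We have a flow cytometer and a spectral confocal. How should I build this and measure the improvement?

Change the repeated unit before you order. The native strand works well alone but repeats poorly: expect four copies to be barely brighter than one, even with spacers and excess partner. The repeats probably stick together and become unavailable for complementation. That cause comes from a moderately confident structure prediction, so let measurements choose your construct.

1. Model the array alone to find hydrophobic contacts, then inspect the assembled barrel. The strand's last aspartate and two methionines contribute little to the fold, while the methionines join the predicted cluster.

2. Remove those three residues from every repeat, keeping positions 1–13. Make variants with one or two added terminal aspartates, which may make neighbors repel, and try each with and without tyrosine replacing phenylalanine 12. Not every edit will necessarily help.

3. Build the variants and the native control as one, four and eight copies, keeping five-residue spacers. Fuse them to histone H2B or a trimmed SUMO domain, since unfused arrays are dim. If synthesis fails, double the repeats by successive BglII/BamHI ligations, whose junction encodes glycine and serine within the spacer.

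4. Express a reference fluorophore from the tag's transcript and a different marker with strands 1–10. Transfect a fourfold excess of large-fragment plasmid, holding total DNA constant.

5. In marker-positive cells, calculate B as the median ratio of split signal to reference signal. The gain for n copies is B(n)/B(1). Include intact mNeonGreen3A, because a weakened single tag inflates the gain.

6. Pick the winner by its brightness as an array beside the native array. Ranking single tags can miss the very defect you are fixing. Even a good design should only give a little over twice the signal at four copies.

7. Confirm that the emission spectrum is unchanged, look for aggregates in highly expressing cells, and then check localization on your kinetochore protein.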